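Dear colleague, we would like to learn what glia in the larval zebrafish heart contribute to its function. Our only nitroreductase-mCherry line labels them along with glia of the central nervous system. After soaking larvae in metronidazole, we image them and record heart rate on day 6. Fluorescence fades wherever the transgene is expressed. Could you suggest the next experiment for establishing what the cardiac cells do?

Keep your line and change the route, because soaking cannot separate cardiac from neural effects. Deliver metronidazole through the caudal vein between days 3 and 5, with vehicle-injected siblings as controls. This can deplete heart cells while leaving retinal signal apparently intact. Do not reject it on dilution grounds, since a body-wide average can understate what the heart receives first. Nor does access to nervous tissue guarantee a killing dose there. Compare cardiac and retinal mCherry with controls on day 6, and use the smallest dose that depletes the heart. Sparing is not firmly established, so examine the brain and spinal cord as well.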